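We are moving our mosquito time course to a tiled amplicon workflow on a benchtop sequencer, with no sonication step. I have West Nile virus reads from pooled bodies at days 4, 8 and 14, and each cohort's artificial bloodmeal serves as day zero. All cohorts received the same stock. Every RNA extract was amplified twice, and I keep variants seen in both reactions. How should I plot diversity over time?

Damage already present in RNA can be copied into cDNA whatever workflow follows. Blood may oxidize guanine, producing rare G>T reads even without sonication, and both reactions can share the bias. Your curve could therefore begin with a false drop.

Before plotting, equalize depth and tabulate all twelve substitutions per sample in genome orientation, keeping rare calls and separating G>T from C>A. For each X>Y, divide the Y bases at consensus X positions by total coverage there. Compare each day zero with the other meals and the co-sequenced bodies.

Scattered G>T enriched only in meals suggests damage, whereas an excess throughout suggests a shared preparation problem. Replace an affected day zero with a clean meal or sequenced stock. If neither is available, mask G>T in the affected frequency range at every time point and label those calls uncertain. Plot mean per-site 1 − Σp², where p is allele frequency, with and without G>T.

Support for the oxidation explanation is indirect and limited. If your spectra match, plot the data uncorrected.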